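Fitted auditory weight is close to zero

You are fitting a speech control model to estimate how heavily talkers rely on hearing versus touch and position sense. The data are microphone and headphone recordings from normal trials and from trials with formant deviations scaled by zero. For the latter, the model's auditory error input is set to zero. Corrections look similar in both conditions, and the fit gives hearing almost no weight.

Check the input before trusting the weight. Imperfect tracking and filtering can leave perhaps half the deviation at gain 0, depending on the system, so the model may credit auditory corrections to other senses.

Retrack both recordings independently offline, including 5–30% of the vowel. Convert formants to c = 1200 × log2(F / baseline median) and take D = sqrt(c1² + c2²). Each talker's mean heard D over mean produced D shows what remained. Inspect the tracks, then refit with each trial's measured heard deviations replacing the zeros.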